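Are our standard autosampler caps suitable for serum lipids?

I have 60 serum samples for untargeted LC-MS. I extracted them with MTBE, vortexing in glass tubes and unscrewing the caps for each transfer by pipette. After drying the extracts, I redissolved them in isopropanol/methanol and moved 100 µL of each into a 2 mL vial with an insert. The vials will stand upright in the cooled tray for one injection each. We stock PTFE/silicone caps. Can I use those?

Best answer: Silicone in a faced septum contaminates extracts mainly when solvent can get past the PTFE. That happens when a needle repeatedly punctures the cap and MTBE is then vortexed against the damage. Such workflows call for unbacked PTFE discs and a conical side-port needle. You opened your tubes to transfer liquid, however, and your injection vials stand still and are pierced once, so no solvent washes a punctured septum. Use the PTFE/silicone caps you have, keep the usual needle, and run the batch with your normal extraction blanks.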